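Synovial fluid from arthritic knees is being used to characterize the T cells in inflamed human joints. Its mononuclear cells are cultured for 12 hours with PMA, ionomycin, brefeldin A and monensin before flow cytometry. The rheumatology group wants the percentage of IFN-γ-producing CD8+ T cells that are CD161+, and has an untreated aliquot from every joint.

The 12 hours in PMA/ionomycin matter most, because the treatment that reveals IFN-γ also depletes surface CD161, apparently by moving it inside.

At harvest, the producers therefore comprise A cells with detectable surface CD161, B cells detectable only when internal protein is included, and C cells with neither. Surface staining yields A/(A+B+C), whereas the fraction containing CD161 is (A+B)/(A+B+C). Counting B requires antibody access to the interior.

It follows that only the viability dye, CD3 and CD8 stains should precede fixation. Use Foxp3 buffers to fix and permeabilize, block Fc receptors, and incubate with anti-IFN-γ and CD161 clone DX12, which tolerates this processing, for 30 minutes at 4°C. Wash twice in permeabilization buffer and gate against a permeabilized fluorescence-minus-one control.

Support for this approach is slim, so run both staining orders on treated and untreated joint cells. The orders should roughly agree in untreated cells, while later staining should narrow the deficit in treated cells. B may include newly synthesized protein, so report surface plus intracellular CD161 without equating it with expression in the joint.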